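Dear student,

Anyone used to growing blood-brain barrier models from human stem cells would expect a mouse version to be ready in about two days as well. It actually takes about a week to become tight, for reasons still unexplained. Test it early and you would blame the cells for leaking, so careful workers follow its electrical resistance until that levels off.

I mention it because any inherited schedule carries an assumption about speed, and a sample that is merely slower gets blamed for being worse. That brings me to your proposal.

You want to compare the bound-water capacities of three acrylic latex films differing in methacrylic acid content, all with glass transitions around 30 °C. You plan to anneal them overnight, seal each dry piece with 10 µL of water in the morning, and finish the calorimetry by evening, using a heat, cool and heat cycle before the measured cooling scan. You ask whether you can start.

Your schedule assumes that every sample reaches its final state within a working day. Any that lags will be credited with only part of what it can do. A film still absorbing water is in the position of a culture still tightening, so your capacities would come out low, perhaps unequally enough to confuse the comparison. The mechanisms are unrelated, and it is coincidence that both need about a week.

From the few formulations for which this is known, expect a scan started straight after wetting in the pan to give no freezing bound water peak and to miss between roughly a sixth and a half of the total bound water. Cycling probably allows too little time for penetration. Please cut pieces of matching thickness, note their dry masses, and keep them in excess deionized water for seven days before sealing them. Your equivalent of the resistance meter is the balance, so weigh extra pieces every day. If any formulation is still gaining at the end, scan all three at the same soak time and state that time with the results.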